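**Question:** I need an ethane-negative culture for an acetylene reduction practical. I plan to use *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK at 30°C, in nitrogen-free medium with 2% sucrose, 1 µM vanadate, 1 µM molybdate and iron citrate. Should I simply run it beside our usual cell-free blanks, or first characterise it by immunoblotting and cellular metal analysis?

**Best answer:** You are relying on a deletion to remove a signal, which can fail when the conditions bring another source into play. Mouse nerves lacking two lidocaine-responsive channels, for instance, still release peptide at a high dose, because that dose recruits a separate mechanism.

Your strain has a comparable behaviour. Starved of molybdenum and given vanadate, it accumulates its remaining nitrogenase, NifDK, plausibly loaded with vanadium cofactor. It can then equal its parent's ethylene output and 0.6% ethane fraction.

But that requires molybdenum scarcity, and your recipe supplies 1 µM molybdate. At that concentration NifDK works as the ordinary molybdenum enzyme, even with vanadate present.

Take the simpler option. Expect plenty of ethylene, around 14 nmol/min/mL at OD600 1, with no detectable ethane, and run the culture beside your usual blanks.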